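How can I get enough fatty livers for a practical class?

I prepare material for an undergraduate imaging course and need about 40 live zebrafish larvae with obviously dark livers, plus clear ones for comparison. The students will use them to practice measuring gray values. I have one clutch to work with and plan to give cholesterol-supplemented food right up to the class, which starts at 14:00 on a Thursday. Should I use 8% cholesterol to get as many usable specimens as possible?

Use 4%, and stop feeding on Tuesday. Your yield depends heavily on the gap between the last meal and the class. Among freshly fed larvae, expect something like a third to look clear, even on 8%. Stopping on Wednesday helps only slightly, whereas after two days without food nearly all should be dark. Fat may move into the liver from other tissues during the fast, although that explanation is unproven.

Time the spawning so that the larvae are 15 days old for the class, and make sure your animal approval covers the fast. From day 6, feed 4% cholesterol by weight twice a day. Keep some siblings on identically prepared food with no added cholesterol. On Tuesday, day 13, give the last meal at noon. Move both sets into clean water without food at 14:00, and leave them unfed until the class.

On Thursday, anesthetize the larvae and have the students photograph them in transmitted light, without changing brightness, exposure or white balance between specimens. They should classify each liver by eye and then calculate:

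Opacity ratio = mean gray value of liver / mean gray value of adjacent muscle.

Lipid droplets scatter light, so affected livers give lower numbers. The comparison fish must go through the same fast and stay clear, since starving larvae for too long can also make their livers fatty.

Do rehearse once. These yields are approximate, being based on few animals, and strains vary. Put several larvae from each diet in their own wells, photograph them at 0, 24 and 48 hours, and use the interval giving the best contrast between diets. Confirm fat in a few with Oil Red O. Going past 48 hours is not known to improve matters, and you should not assume this works in adults.

On the handout, call it fasting-associated steatosis after a 48-hour fast.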